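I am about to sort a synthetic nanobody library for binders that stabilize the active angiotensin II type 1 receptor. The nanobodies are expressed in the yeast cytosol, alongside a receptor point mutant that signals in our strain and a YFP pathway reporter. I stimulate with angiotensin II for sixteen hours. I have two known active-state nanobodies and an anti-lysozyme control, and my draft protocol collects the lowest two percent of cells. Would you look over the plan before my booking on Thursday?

Change the gate, because with this receptor you should expect good binders among the bright cells. They do occupy the G protein pocket, but output fold change is roughly surface receptor fold change times the fraction of signaling retained per receptor. A stabilizer seems to bring enough extra receptor to the surface to outweigh the competition. Expect maximal output to rise about twofold, or more than tenfold for a strong binder, with no basal increase. Your draft would throw those cells away.

1. Verify the direction before Thursday. Put both known binders and the anti-lysozyme control in the library vector and titrate angiotensin II. Subtract background, then divide binder by control separately at zero and maximal agonist.

2. If you see enhancement, collect the bright tail with agonist present. Find the cutoff where benchmark cells are most enriched over control cells, and loosen it enough to keep twofold enhancers. Collect dim cells only if your benchmarks inhibit, as can happen with other receptors, including adenosine A2A. If the benchmarks prove unusable, save both tails separately.

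3. Regrow the bright pool and sort it without agonist, keeping cells at control baseline. This removes constitutive activators.

4. Retransform individual clones. Call a hit when maximal output is reproducibly higher and basal output is unchanged. Start with a twofold threshold and adjust it for the scatter in your controls.

5. Test chaperoning by placing a small luciferase fragment on the receptor's extracellular end and anchoring its partner in the periplasm. Compare cells with and without nanobody. Surface gains should follow signaling gains, and anti-lysozyme should have no effect.

6. Check specificity on an unrelated receptor and conformational preference through an agonist-affinity shift. A bright cell proves neither.

Bear in mind that enhancement rests on a few related binders and a mutant receptor. Chaperoning is inferred from correlation, and the gates are extrapolated from individual clones. Repeat the first step whenever you change constructs, since better trafficking or acute nanobody delivery may weaken the effect.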